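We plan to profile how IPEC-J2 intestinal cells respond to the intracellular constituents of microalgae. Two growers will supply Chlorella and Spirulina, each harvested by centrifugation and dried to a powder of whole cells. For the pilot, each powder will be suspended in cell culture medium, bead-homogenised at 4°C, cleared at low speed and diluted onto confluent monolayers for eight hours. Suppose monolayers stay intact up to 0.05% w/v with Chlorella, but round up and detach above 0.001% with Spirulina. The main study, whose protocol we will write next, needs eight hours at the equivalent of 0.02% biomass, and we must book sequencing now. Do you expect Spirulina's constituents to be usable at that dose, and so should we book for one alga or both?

Spirulina detaches the monolayers above 0.001%, which is only 10 µg of powder per mL, and the study needs twenty times that. Chlorella is tolerated at 500 µg/mL. Such potency would be surprising for the ordinary contents of an edible organism consisting mostly of protein.

Reading a tolerance limit as a property of the alga assumes that the extract contains only algal material. These powders were simply centrifuged and dried, so they can carry residual culture liquor and accompanying microbes. Cold homogenisation and a slow spin would not reliably remove either.

Spirulina grows in alkaline, salty medium, but even 10 µg/mL of pure carbonate would barely disturb buffered culture medium, so bulk salt and pH are poor explanations. Endotoxin should provoke signalling more readily than rapid detachment. Chlorella's tough wall might limit extraction and exaggerate the contrast, but it cannot explain Spirulina's absolute potency.

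Damage from so little material suggests something that multiplies or acts catalytically. Bacteria surviving drying have eight hours in warm, rich medium, and their proteases or toxins could already coat the powder. An enzyme belonging to Spirulina is possible, but it would have to be very active as a tiny fraction of that biomass. I therefore favour carried-over material, although the pilot does not establish this. Because the cells are still whole, external solutes can be rinsed away before breakage, and remaining microbes filtered out afterwards.

I expect Spirulina's constituents to be usable at 0.02%, and I would book for both algae. The protocol will give both powders a brief cold rinse before homogenisation and pass the cleared extracts through a 0.2 µm filter. I will check protein recovery, since dried cells can leak and a depleted extract would look falsely harmless, and confirm monolayer integrity for eight hours at the target dose before collecting sequencing samples. I am moderately confident in this forecast, and less sure of the particular contaminant.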